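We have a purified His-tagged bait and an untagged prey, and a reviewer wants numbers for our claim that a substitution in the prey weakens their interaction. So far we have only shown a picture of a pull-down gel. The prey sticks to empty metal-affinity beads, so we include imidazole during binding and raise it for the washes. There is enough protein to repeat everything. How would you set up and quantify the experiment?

Build the comparison around prey recovered from a fixed bait input. It is tempting to divide by the bait band, but imidazole can wash bait away, and bound prey can sometimes reduce that loss. Wild type then gets the larger denominator, which hides part of the mutant's defect.

1. Use identical bait input, bead volume, washes and fraction loaded throughout.
2. Test wild type and mutant at several matching doses. Include bait without prey, and each prey without bait at every dose. Repeat the whole experiment independently.
3. Run standards of both proteins on each gel, and convert each band to pmol using its own curve.
4. Calculate **bound prey = prey with bait − prey without bait**. If the reviewer wants a per-bait figure, divide by the bait you put in.
5. At each dose, report **relative binding = bound mutant / bound wild type**, with the spread among replicates.
6. Plot recovered bait next to this, including the no-prey sample. It is not known how common prey-dependent retention is, so your own control must settle the matter.
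7. If bait recovery shifts consistently with dose or variant, do not use it as a loading control, and rely on replication to deal with handling variation. A rise with wild type alone is itself supporting evidence of binding. If recovery matches the no-prey sample apart from scatter, dividing by it is reasonable and may reduce noise.
8. Work out the comparison both ways to see how much the choice matters. Division multiplies relative binding by bait recovered with wild type over bait recovered with mutant. When recovery depends on prey, the prey-to-bait ratio tells you only the composition of what stayed on the beads.
9. Confirm the defect with a different capture, such as biotinylated prey on streptavidin. Its size may differ between formats.

In your reply, call the result semiquantitative, since it combines complex formation with retention and does not measure affinity.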